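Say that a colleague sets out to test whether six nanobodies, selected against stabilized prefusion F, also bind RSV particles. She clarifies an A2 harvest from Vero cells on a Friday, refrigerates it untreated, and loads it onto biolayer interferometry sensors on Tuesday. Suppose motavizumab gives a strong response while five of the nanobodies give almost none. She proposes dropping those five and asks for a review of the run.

Keep all five, and repeat the run with virus harvested that morning. Four days at 4 °C leave unfixed A2 with hardly any prefusion F, so a good prefusion-specific nanobody could give just this result. Motavizumab offers no reassurance on that point, because it binds F in either conformation.

For the repeat, collect at 60–63 hours, keep the scraping and clarification cold, and leave out any sonication. Add an AM22 sensor next to the motavizumab sensor, as some harvests are low in prefusion F from the outset. If AM22 barely responds while motavizumab binds well, the harvest needs changing before any nanobody is judged.

Should the instrument be unavailable that day, fix the virus at once in about 0.05% formaldehyde, holding it at 25 °C for 24 hours. Dialyze into 550 mM sodium chloride and test for inactivation separately. This preparation loses the epitope more slowly than untreated virus does.

Count a nanobody as negative only when it fails on particles that AM22 clearly binds in the same session.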